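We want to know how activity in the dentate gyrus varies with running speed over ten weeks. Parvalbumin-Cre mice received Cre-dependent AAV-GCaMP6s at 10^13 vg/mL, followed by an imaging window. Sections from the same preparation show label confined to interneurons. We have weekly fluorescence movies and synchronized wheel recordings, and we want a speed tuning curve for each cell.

Rejecting these data because of GCaMP6s would discard a sound experiment. Slow indicators can provoke seizures when strongly expressed in granule cells, which gate excitation into the hippocampus. Here only interneurons carry the indicator, so that cause is absent and the usual analysis applies.

Spikes admit calcium, which raises fluorescence above a baseline F0 that depends on expression. Dividing out that baseline gives ΔF/F = (F − F0)/F0, a smoothed measure of activity. Correct motion and neuropil contamination, calculate ΔF/F, and average it within speed bins to obtain each cell's curve.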